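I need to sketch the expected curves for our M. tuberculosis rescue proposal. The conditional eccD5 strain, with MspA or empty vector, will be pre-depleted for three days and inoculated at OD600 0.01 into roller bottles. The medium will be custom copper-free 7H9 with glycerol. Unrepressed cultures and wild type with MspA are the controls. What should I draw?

This plan guards against one substance, yet the channel we're adding passes many. A vulnerable cell with its barrier lowered can be held back by any ingredient it handles badly, however familiar or obscure the hazard.

Our custom medium still contains 1 mg/L zinc sulfate hydrate, which alone inhibits this porin strain, probably because imperfect ESX-5 activity compromises detoxification. As written, then, I'd have to draw delayed, incomplete rescue, a likely lag even without repression, and a normal wild-type curve falsely suggesting that all was well.

I'll change the order to exclude zinc as well as copper, with 0.01% tyloxapol and no albumin or Tween. Iron can start out omitted, with 40 mg/L ferric ammonium citrate in reserve, since the strain tolerates it. For that medium I'll draw slower growth overall, the repressed porin strain tracking the unrepressed controls, and the repressed empty-vector strain staying low.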